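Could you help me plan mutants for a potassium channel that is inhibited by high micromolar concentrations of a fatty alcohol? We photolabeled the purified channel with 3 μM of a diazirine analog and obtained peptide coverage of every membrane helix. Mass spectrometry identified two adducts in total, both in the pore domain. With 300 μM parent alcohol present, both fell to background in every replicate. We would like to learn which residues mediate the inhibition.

Take both sites forward to mutagenesis on the strength of their protection. Choosing sites this way loses real ones when labeling persists, as it can if the probe binds more tightly than a weak parent or shares a cavity with it. Every adduct you found was suppressed, so the filter discards nothing, and you have no leftover candidates to rank with an extra titration.

1. Dock the alcohol and its analog near each adduct, using the channel conformation that the alcohol stabilizes. Search one or two helical turns from the modified residue, roughly 5–11 Å, because the reactive group may attach beside the parent's pocket.
2. Choose a few residues that line each cavity and substitute them individually.
3. Record baseline currents and gating for each mutant, followed by an alcohol concentration-response curve. This helps separate a change in drug sensitivity from a generally damaged channel.
4. If changing one pocket leaves some inhibition, combine substitutions from both pockets.

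When you write this up, describe any loops or termini without peptide coverage as untested.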